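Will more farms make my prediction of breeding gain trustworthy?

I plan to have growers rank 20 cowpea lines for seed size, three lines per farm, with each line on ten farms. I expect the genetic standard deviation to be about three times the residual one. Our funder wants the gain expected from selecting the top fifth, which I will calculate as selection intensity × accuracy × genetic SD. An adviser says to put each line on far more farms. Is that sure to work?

Best answer: Yes, more farms will help, though you have to check how many are enough.

Without them, expect your predicted gain to be too low. The usual analysis estimates line means from the ranks, then weights those means by precision to estimate their spread. With limited replication, it tends to underestimate a genetic SD that is around twice the residual SD or more. At a given accuracy, your gain shrinks in the same proportion, even while the order of the lines looks excellent. With ten farms per line, the fit may also fail altogether.

The likely reason is that lines which nearly always win or lose get huge variances and almost no weight, though the spread could instead be lost in the ranking itself. Extra replication helps in both cases.

About 30 farms per line serves for ratios below two. At your ratio you need more, possibly over 100. Find the number this way:

1. Set the residual SD to 1 and choose several true genetic SDs, such as 2, 3, 4 and 6. Go well above your expectation, especially if it comes from earlier rankings.
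2. For each SD, simulate your layout at least 30 times. Draw normal line effects, add normal plot errors and rank the three values on each farm.
3. Analyze both the ranks and the unranked values, put the estimates on the same scale and count failed fits.
4. If both recover the true SD and few fits fail, keep the design.
5. If only the ranks fall short or often fail, add farms and repeat. This reveals the shortfall without telling you its cause.
6. If both miss, rework the design and analysis.

Recruit the number of farms that passes. If you cannot afford that many, measure seed size directly and predict the gain from those measurements.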